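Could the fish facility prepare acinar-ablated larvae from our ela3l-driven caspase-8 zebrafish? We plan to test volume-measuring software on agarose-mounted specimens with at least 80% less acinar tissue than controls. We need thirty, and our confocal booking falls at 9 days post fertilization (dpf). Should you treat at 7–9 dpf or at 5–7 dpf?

Either schedule applies a brief treatment to a changing population, and members that aren't yet responsive can be missed. Similarly, a fibroblast reporter overlooks most activated cells in freshly injured mouse hearts, probably because it comes on late.

Such misses mislead when the work depends on catching every cell. Acinar tissue proliferates rapidly until about 7 dpf, so early treatment leaves a remnant whose regrowth can mask recovery from progenitors. A study of that recovery would need 7–9 dpf.

You need only 80% loss. Early treatment leaves about 6% of control volume two days after washout, and it gives dead tissue time to clear before your booking. We will add 5 µM AP20187 at 5 dpf and wash it out at 7 dpf.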